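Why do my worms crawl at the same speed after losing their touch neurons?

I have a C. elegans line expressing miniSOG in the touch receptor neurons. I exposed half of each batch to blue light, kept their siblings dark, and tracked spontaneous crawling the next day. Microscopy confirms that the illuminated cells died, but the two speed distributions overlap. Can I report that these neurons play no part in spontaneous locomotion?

**Best answer:** Not yet. Expressing miniSOG in touch neurons can impair crawling even in darkness, so your groups may match because both are defective. Confirming cell death cannot exclude that.

The comparison you need most is dark carriers against background-matched worms without the transgene. Use undisturbed hermaphrodites on food, since the lethargy of touch-insensitive mutants fades off food and their males stay active. Let plates settle for 30 minutes, then record for 15. Include illuminated noncarriers to measure light effects, and a mec-4 loss-of-function mutant to show that you can detect slowing.

Estimate dark carrier speed minus dark noncarrier speed, with a confidence interval accounting for plate and day. If carriers are already slow, your null cannot show that the neurons are dispensable. The insertion or background could be responsible, so try independent or lower-expression lines. If both carrier groups match noncarriers while the mutant is slow, the null is informative.

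Labs report mixed results on this dark defect, so measure it in your own line.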